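Dark spots in the belly fat of vaccinated trout caught my attention in today's reading. The standard side-effect scale is built around abdominal adhesions, and counts pigment only in its top grades. Trout can develop pigment with no adhesions, so affected fish pass as healthy. The injury is counted only if a different injury accompanies it.

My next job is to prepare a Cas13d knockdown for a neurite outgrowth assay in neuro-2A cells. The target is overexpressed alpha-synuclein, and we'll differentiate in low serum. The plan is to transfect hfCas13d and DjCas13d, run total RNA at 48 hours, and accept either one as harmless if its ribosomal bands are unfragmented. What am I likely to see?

I'd be making the fish scorer's bargain, counting transcriptome damage only when rRNA damage comes with it. The fragments are my adhesions, and the altered genes are my pigment.

Most likely both enzymes will pass. The trout can't tell me which pass is false, but it's known that DjCas13d can alter hundreds of genes in these cells with intact rRNA, while hfCas13d stays much closer to its target. Fragmentation may just reflect what CasRx derivatives like to cut. I could accept DjCas13d and then credit synuclein loss with any change in neurites.

Nor can I keep the gel just to throw out bad candidates, because the one that occasionally fragments rRNA is the cleaner hfCas13d. I'll add an untargeted mCherry cassette to a common backbone, and give each enzyme four targeting and four non-targeting wells. At 48 hours I'll measure knockdown, image at one exposure and subtract background. Provided that knockdown is comparable, I'll use the enzyme whose targeting wells best retain the fluorescence of its own controls.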